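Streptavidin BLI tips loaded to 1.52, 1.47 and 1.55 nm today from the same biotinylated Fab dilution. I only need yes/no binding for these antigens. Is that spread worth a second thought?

No, that spread is fine. Your tips span 0.08 nm, about 5% of the mean, which is ordinary tip-to-tip variation and won't change a yes/no call. Go ahead with the antigens, with no need to reload or normalise.

What matters more is showing that any signal comes from the Fab. Run each antigen at its highest concentration on a tip with no Fab, or ideally an irrelevant biotinylated one, and subtract a Fab-loaded tip in buffer alone to account for drift.

If you haven't picked a concentration, 500 nM to 1 µM is a reasonable screen that catches fairly weak binders. Include a known binder if you have one, so you can trust the negatives.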